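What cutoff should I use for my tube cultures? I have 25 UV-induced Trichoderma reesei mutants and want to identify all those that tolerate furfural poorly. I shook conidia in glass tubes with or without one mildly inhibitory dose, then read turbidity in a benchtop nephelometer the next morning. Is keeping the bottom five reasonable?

No cutoff on those readings can safely clear the other twenty. A mutant can produce normal turbidity and still grow badly on furfural agar, perhaps because an overnight reading mostly captures germination and the first biomass. Using tubes does not remove that concern. The evidence is thin and comes from Neurospora, so compare formats in your own fungus.

First, find a moderate and a strong dose for the parent in each format, starting from 0, 15, 30 and 60 mM. Some defects appear at only one dose. Then test all 25 beside the parent, with equal inocula and three independent replicates.

Read the tubes repeatedly so you can separate lag from endpoint inhibition. On agar, follow radius for several days, note when growth begins, and fit the slope after that. Calculate S = (mutant treated rate / mutant untreated rate) / (parent treated rate / parent untreated rate). An S below one indicates sensitivity beyond general poor growth.

Take your cutoffs from the scatter among parent replicates, and keep anything reproducibly sensitive on any measure in either format.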